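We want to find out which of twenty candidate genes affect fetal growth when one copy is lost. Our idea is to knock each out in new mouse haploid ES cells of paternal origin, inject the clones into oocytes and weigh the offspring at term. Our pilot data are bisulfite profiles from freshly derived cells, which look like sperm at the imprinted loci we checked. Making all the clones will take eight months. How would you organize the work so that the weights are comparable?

Secure the donor imprints first. Losing methylation at the H19 and IG-DMRs produces small pups, which you would score as knockout phenotypes. Your pilot cannot exclude this, because cells kept in serum begin well and deteriorate later, even with a Src inhibitor replacing the MEK inhibitor.

Derive the lines on fibroblast feeders with 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin, and retain all of these throughout. For the zona-free blastocysts and the first one or two passages, use DMEM with 15% fetal bovine serum plus standard glutamine, nonessential amino acids, nucleosides and β-mercaptoethanol. A serum-free start gives outgrowths you cannot propagate. Then drop serum permanently, doing all editing and expansion in DMEM/F12:Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Enrich for haploids regularly.

Even good lines are mixtures, so bisulfite-sequence both regions in every knockout and control clone. Use several highly methylated clones per gene. Collect litters by caesarean section, since natural delivery would conceal the smallest pups and bias your weights.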